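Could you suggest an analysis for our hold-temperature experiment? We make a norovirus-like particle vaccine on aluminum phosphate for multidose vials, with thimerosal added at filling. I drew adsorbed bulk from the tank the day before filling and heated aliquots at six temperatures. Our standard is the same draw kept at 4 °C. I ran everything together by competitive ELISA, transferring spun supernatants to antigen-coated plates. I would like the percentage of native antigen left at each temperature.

Use your single standard as usual. Separate references become necessary when some samples carry thimerosal onto the plate and the standard does not, because it can lower the maximum signal and change the slope. You sampled before it was added, so every tube has the same preservative-free composition.

Fit a four-parameter logistic to the standard and share its plateaus and slope across all six temperatures. After the routine check that each series fits, calculate 100 × standard EC50/sample EC50, where EC50 is the nominal concentration at the curve's midpoint.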